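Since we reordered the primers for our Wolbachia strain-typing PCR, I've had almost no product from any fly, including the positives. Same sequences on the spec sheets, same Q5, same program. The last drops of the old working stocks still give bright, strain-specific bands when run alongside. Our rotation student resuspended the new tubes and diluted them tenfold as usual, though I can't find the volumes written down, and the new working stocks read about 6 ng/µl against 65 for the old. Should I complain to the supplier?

Not yet. Your new working stocks are about ten times too dilute, which could easily explain the failure. For a typical 20-mer, 65 ng/µl is about 10 µM, so you're now adding roughly 1 µM stock. An extra tenfold dilution or a resuspension error is likelier than the supplier underfilling several tubes.

Mix the new master tubes well and measure them with the same ssDNA setting. A 100 µM stock should read around 650 ng/µl. If it does, just remake the working stocks with 10 µl plus 90 µl of water or low-EDTA TE. If it reads around 65, the master is already at 10 µM and can be used directly.

Confirm with a positive fly and a no-template control, running old and corrected primers side by side at 0.5 µM each.

Contact the supplier if concentration times volume, allowing for what's been used, falls far short of the stated yield, or if the primers still fail at matched concentrations. In that case, first check the original order for modifications such as 3' phosphorothioates, which can matter with Q5.

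For next time, have the student add 10 µl per nmol for a 100 µM stock and write the volume on the tube.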